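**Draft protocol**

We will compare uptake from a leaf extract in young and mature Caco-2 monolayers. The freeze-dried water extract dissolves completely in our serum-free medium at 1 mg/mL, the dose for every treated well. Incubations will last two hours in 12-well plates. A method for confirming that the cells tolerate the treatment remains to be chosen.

**Comments**

Serum background is the familiar objection to a lactate dehydrogenase (LDH) leakage assay, but your medium contains no serum.

Testing a plant mixture at one concentration also resembles a risky shortcut, since poorly soluble materials can act less strongly at high loading. Ethanolic extracts can appear harmless at precipitating doses while injuring membranes at lower ones. To mislead you, that effect needs undissolved material or an untested working dose. Your extract is dissolved, and every treated well receives the same dose, so a direct test at that concentration answers the question.

1. Expose triplicate monolayers of each age to 1 mg/mL for two hours.
2. Include medium-only and full-lysis wells for each age, with the kit's usual interference controls.
3. Calculate release as 100 × (treated − medium-only)/(lysis − medium-only).
4. Proceed with uptake if both ages remain below 10%.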